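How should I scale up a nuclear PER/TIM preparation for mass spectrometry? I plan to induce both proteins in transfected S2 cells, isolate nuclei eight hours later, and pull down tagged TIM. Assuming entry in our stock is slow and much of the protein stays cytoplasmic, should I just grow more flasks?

Try co-transfecting constitutive, full-length importin α1 first. If your cells are short of this import factor, more flasks will just give you more cells with poor entry. In one slow subline, adding it makes both proteins clearly nuclear in most cells by eight hours.

Compare it with an equal amount of empty vector, blind-scoring localization in at least 100 cells per condition at two, four and eight hours after induction. Skip it if nothing changes. If entry improves, scale up with importin and state the addition in your methods.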